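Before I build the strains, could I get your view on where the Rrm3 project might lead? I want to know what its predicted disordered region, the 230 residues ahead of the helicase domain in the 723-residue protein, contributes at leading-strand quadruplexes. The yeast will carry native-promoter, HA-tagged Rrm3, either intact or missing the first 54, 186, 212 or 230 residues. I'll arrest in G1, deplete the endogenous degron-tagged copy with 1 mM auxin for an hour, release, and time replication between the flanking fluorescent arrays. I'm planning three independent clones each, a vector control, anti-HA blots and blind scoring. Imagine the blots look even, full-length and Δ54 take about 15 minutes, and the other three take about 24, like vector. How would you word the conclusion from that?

Your cells will lose endogenous Rrm3 while waiting in G1, then enter S phase relying on the tagged version. Leftover protein could mask a defect, but the nine-minute gap between vector and full-length would show that depletion was sufficient.

Cutting at residue 230 could damage the adjoining motor. To explain the whole pattern, though, that damage must also occur in Δ186, which retains 44 predicted disordered residues ahead of the domain and accumulates normally. That is unlikely. The shortened protein must also reach the nucleus and find the fork, which even blots cannot show. Failure there would still reflect an N-terminal function, so it limits the mechanism you can claim without undoing the mapping.

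I would write: "Rrm3's N-terminal region is required for timely replication through the leading-strand quadruplex reporter. The first 54 residues are dispensable, whereas removing the first 186 abolishes detectable rescue without reducing protein abundance, implicating residues 55–186." The series cannot tell you whether 187–230 also matters, because Δ186 already behaves like vector. Go ahead with the strains. Internal deletions, localisation and a quadruplex-disrupted reporter would then show whether this leads towards fork recruitment and how specific it is to quadruplexes.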